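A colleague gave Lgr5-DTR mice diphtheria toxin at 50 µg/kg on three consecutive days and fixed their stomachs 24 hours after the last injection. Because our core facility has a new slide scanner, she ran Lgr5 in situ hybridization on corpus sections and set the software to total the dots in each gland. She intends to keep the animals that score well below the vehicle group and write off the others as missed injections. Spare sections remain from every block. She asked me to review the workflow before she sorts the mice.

I would change the acceptance rule, because it could discard well-ablated animals. On this schedule, the corpus can lose nearly all its chief cells and still carry control levels of Lgr5 RNA. Their loss raises stromal R-spondin 3, which probably turns up Lgr5, a Wnt target, in the remaining gland and isthmus. The scanner will faithfully count those new transcripts, so imaging has the same weakness as bulk qPCR.

She should stain the spare sections for gastric intrinsic factor (GIF), with GSII lectin and Ki67. In matched regions, she should count GIF+ cells per vertically cut gland, listing GIF+GSII+ cells separately as possibly transitional. Each mouse's depletion is 1 − (its GIF+ cells per gland ÷ the vehicle mean). Success means that basal GIF+ cells are almost gone while controls retain theirs, with histology confirming that the cells are missing. No cutoff is validated, so she can start at 80–90% and refine it in a pilot.

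The evidence is limited and laboratories disagree, so she should also compare dot totals with GIF counts on neighboring sections.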